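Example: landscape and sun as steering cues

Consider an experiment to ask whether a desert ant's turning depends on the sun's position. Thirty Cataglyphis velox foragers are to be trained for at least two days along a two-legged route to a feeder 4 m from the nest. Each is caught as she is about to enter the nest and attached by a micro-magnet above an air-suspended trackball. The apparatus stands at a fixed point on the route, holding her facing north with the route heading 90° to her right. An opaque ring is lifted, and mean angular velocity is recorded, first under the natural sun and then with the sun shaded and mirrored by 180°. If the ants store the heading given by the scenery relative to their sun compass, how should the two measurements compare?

I'll start with the geometry. The ant faces north and the scenery tells her that the route lies east, so she should try to turn right. If she stores that goal against her sun compass, moving the sun by 180° makes her compass read south while the goal still reads east. East is now 90° to her left. Since she is caught at the nest, her home vector is nearly zero and should contribute little.

My main concern is how quickly she rewrites the goal. The scenery still says "right", so it could eventually set a new goal against the shifted compass. To erase the reversal altogether, this would have to happen about as fast as she reacts, roughly a few tenths of a second. But a stored heading is useful because it persists between informative views, and I would expect it to last a few seconds or so. That allows dozens of steps and a measurable turn, although averaging over a minute could bury it. The sun's own movement, roughly a quarter of a degree per minute, is negligible.

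I also wonder whether the unmirrored sky could hold her compass steady. Polarisation matters to Cataglyphis, but its directional pattern is largely ambiguous between opposite headings, so a 180° shift creates relatively little conflict. Colour and brightness gradients remain and may weaken the response, but the reflected sun is a strong cue for resolving that ambiguity.

I therefore expect the two angular velocities to have opposite signs: rightward under the natural sun and leftward just after mirroring, though not necessarily equally fast. I would compare the few seconds either side of the switch, since the reversal may fade as the scenery refreshes her goal. If scenery drove turning directly, she would keep turning right throughout.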